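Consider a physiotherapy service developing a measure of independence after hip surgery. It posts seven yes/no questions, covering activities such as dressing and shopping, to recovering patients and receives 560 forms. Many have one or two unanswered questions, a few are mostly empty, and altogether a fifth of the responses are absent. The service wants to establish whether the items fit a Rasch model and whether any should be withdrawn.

The most consequential decision is what to do with the empty cells. It is tempting to insert the most probable response given the patient and the item. Doing so converts a gradual probability curve into a threshold, and the distortion survives refitting. The Q1 test, which checks item counts against expectation within score groups, reads it as misfit. At this level of missingness, a true model may be rejected much or most of the time, even with wholly random omissions.

Begin instead by estimating the model from the recorded responses alone, using marginal maximum likelihood. Obtain scalability H from the patients who answered each pair of items. Under random omission, the parameters should show little bias, although reliability falls and a 5% test may reject about twice as often as intended.

Complete the table only if a later task requires it. Estimate ability θ and difficulty δ, then draw yes with probability p = 1/(1 + exp(δ − θ)). Restrict this to patients who answered more than half the items, and keep everyone else's responses as recorded. Quote the original difficulties, because imputation can alter their spread.

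Next, check fit among complete cases, where false rejection tends to stay near or below the nominal rate. Their parameter estimates are less trustworthy. If frailer patients omit more, mean ability will be overstated, and the observed responses cannot rule this out.

Before withdrawing an item, calibrate the entire analysis. Generate repeated datasets from the fitted model and remove responses at the observed rates, once at random and once preferentially at low ability. Compare rejection rate, H, reliability, latent variance and difficulty spread before and after removal.

All these indices matter. Filling with a patient's rounded mean can satisfy Q1 while roughly doubling latent variance and flattering H and reliability. Nor is randomness sufficient, since draws from logistic regressions on other items can still inflate rejection.

This guidance rests on limited evidence that leaves multiple imputation unexamined and may not extend to longer scales, ordinal items or other tests. When trait-dependent omissions far exceed 10%, expect none of these approaches to be accurate throughout.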